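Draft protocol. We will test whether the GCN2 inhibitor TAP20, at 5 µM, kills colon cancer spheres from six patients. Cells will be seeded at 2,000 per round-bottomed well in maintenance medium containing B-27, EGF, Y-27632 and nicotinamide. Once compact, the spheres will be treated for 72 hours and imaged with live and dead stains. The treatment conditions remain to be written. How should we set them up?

Comments. One ingredient of the culture is there to stop cells dying, and death is your readout. A protective additive can go on protecting when the injury is deliberate, making an effective treatment look inert.

Here the additive is the ROCK inhibitor Y-27632. Carried into treatment, it could have you calling sensitive tumours resistant, because it can abolish the core death that GCN2 inhibition otherwise causes within three days. The evidence is thin and labs' results are mixed, so build in a check:

1. Form spheres for about three days, then wash out Y-27632. Keep the medium rich, since compact spheres create their own nutrient gradients.
2. For each patient, run vehicle and TAP20, each with and without Y-27632. Confirm that withdrawal leaves viability, size and compaction comparable.
3. Establish TP53 status and include a responsive wild-type control, as killing appears to need functional TP53.
4. At 72 hours, score core and rim separately against the matching vehicle. Drug-induced death seen only without Y-27632 indicates masking.
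5. If spheres stay negative, verify that TAP20 blocks starvation-induced ATF4. Treat glutamine restriction as exploratory, because labs differ on whether GCN2 inhibition then kills or protects.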